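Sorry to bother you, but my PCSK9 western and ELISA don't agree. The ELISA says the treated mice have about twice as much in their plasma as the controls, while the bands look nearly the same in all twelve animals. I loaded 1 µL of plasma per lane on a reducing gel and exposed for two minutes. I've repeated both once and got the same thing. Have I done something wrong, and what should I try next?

You probably haven't done anything wrong, and I'd trust the ELISA more for now. A twofold difference is easy to miss on a plasma western.

My first suspicion is that the band isn't mainly PCSK9. A microlitre of plasma contains roughly 30 µg of albumin but usually well under a nanogram of PCSK9, and albumin runs very close to the mature protein at about 60 to 65 kDa. An anti-mouse secondary will also detect the animals' own IgG heavy chain near 50 kDa. The other likely cause is saturation, as two minutes may flatten real differences.

Next, run one control and one treated sample at 1, 0.5, 0.25 and 0.125 µL, alongside recombinant mouse PCSK9 and, ideally, knockout plasma. Take several exposures from a few seconds upwards, and include a secondary-only strip. A band in the knockout or secondary-only lanes is nonspecific. If the difference emerges at lower loads or shorter exposures, use those conditions and normalise to a total protein stain.

If the blot stays ambiguous, immunoprecipitate PCSK9 first or try an antibody validated on knockout mouse plasma. Check the ELISA too, by confirming that two or three dilutions give the same corrected concentration. If they do, use it for your numbers, since the western needn't be quantitative.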